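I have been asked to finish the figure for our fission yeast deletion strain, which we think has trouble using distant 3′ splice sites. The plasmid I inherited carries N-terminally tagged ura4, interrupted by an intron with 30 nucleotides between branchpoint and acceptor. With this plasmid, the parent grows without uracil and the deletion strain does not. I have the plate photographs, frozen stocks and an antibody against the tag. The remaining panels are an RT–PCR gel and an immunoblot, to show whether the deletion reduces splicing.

Before I thaw anything, what does the parent's growth tell me? Only that it makes enough Ura4 to live, which can be far less than I need for a band. This plasmid may stop the mutant growing because it barely splices even in the parent. I could get two lanes of unspliced RNA and two nearly empty blot lanes from a real defect. So I should choose the plasmid for these panels by measured output in the parent.

First, I will build versions with 12, 16 and 21 nucleotides of spacing to go with the 30. These are starting points for our intron. I must avoid creating a nearer acceptor, which would be preferred, and stay away from about 6 nucleotides, where splicing suffers again.

Next, I will put all four through every assay in both strains. I will add 5-fluoroorotic acid plates, which can expose a mild defect when both grow without uracil.

Then comes the decision that matters most. The plate panel keeps a weak construct. The gel and blot get an intermediate one, with product well above background in the parent and clearly reduced in the mutant, even if both strains grow on it. Showing the whole series will connect the panels. Should the original give a clear signal in the parent after all, it can serve throughout.

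For numbers, I will use quantitative RT–PCR with an exon-junction primer, checked on plasmids with and without the intron. My reference will be another transcript from the same plasmid. With near-perfect amplification efficiency, relative abundance is 2^(Ct of reference − Ct of spliced product).

Finally, the efficient construct goes on every gel as a detection control, and I will look for tagged, truncated protein as evidence of expression. If those controls work but neither strain shows spliced product, I am below the detection limit and need a stronger reporter before judging the deletion.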